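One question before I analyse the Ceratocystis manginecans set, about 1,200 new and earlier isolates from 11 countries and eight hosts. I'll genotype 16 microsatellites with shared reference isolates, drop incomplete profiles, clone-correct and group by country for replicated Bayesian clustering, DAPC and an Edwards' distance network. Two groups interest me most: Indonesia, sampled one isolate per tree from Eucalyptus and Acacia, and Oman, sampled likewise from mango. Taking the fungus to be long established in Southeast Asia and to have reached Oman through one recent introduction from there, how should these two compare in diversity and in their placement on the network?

Indonesia should be much more diverse, with many genotypes and higher allelic richness, while Oman should have one or a few near-identical genotypes. I'd expect Oman to attach near its Southeast Asian source on the network, though founder effects could lengthen its branch.

Host and country do overlap here, so could sampling only mango create that pattern? For that, Oman would need diverse lineages hidden on other hosts, and one recent introduction leaves little diversity to hide. Sampling two hosts might add to Indonesia's variation, but that pushes the same way. So I'd go ahead, expecting Oman to carry mostly a small subset of Southeast Asian alleles and to collapse sharply on clone correction.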